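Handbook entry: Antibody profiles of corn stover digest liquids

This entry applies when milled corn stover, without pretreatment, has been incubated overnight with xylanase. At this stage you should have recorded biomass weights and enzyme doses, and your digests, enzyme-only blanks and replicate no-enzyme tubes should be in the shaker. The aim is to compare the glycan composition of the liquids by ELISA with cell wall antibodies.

1. Stop digests on ice for 5 minutes, without boiling. Even 5 minutes at 95 °C can strip out much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably by precipitating protein-bound glycans.
2. Heat a spare set of no-enzyme tubes, because uniform treatment hides the loss. Its size is poorly established, so permit heat only for antibody groups whose heated and unheated readings agree within replicate variation.
3. Remove solids at 4,000 × g for 15 minutes at 4 °C, then clear fine particles with cold, low-binding 0.2 µm filters.
4. Snap-freeze single-use aliquots and hold them at −80 °C to prevent further digestion.
5. Measure total sugar in one aliquot. Thaw others on ice and dry 300 ng of glucose equivalents per well, so that loading is equal.
6. Coat a clarified control plus soluble xylan, with and without fresh enzyme, because xylanase survives cold. If enzyme reduces the signal, take xylan readings from heat-inactivated aliquots, and pectin and arabinogalactan readings from unheated ones.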